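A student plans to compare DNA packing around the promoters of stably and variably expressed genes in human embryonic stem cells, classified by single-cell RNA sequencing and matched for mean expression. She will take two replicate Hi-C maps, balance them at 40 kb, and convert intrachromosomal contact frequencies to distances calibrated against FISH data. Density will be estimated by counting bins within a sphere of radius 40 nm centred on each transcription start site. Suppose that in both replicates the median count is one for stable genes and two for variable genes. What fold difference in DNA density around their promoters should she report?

Before dividing two by one, it is worth checking what fits in her sphere. A radius of 40 nm gives a volume of about 270,000 nm³. One 40 kb bin holds roughly 200 nucleosomes of about 500 nm³ each, so it would fill nearly 40% of that space, and two would fill about 75% before allowing for linker DNA. At average nuclear density, the sphere would hold only roughly 3 kb. A real 40 kb stretch typically spreads over something like 100–200 nm or more, so the sphere is smaller than the unit she is counting.

This goes beyond blurring of promoter detail. Each bin is treated as a point, and the bin containing the start site is at distance zero, so it always counts. A median of one therefore means that no other bin was detected, whatever the true density. A median of two means that one other bin, probably an adjacent one, crossed the cutoff. A difference of a few percent in contact frequency could tip the median across that step, as could a much larger one. Subtracting the promoter's own bin leaves zero against one, which gives no ratio either.

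The FISH calibration doesn't rescue this, because 40 nm lies below the distances that conventional FISH measures reliably, making the cutoff an extrapolation. Agreement between replicates suggests a reproducible difference in the strongest local contacts, but both replicates share the same counting limit.

She should not report a twofold difference, or any fold difference in density, from these counts. At most, they suggest that variable genes more often have a strongly contacting neighbouring bin. She could compare contact frequencies directly, or use radii of several hundred nanometres that enclose many bins and report the result as inferred neighbourhood density. Packing at the promoter itself needs nucleosome-scale data, such as Micro-C, or super-resolution imaging.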